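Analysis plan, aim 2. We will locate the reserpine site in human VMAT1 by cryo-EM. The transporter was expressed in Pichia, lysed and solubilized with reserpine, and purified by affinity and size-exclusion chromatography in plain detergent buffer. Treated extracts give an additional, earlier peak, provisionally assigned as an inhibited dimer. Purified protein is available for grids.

Ordinarily we would assume reserpine stays bound, but its near-irreversibility in energized membranes may not carry over to detergent, leaving the site empty. We will therefore incubate purified protein with 100 µM reserpine, in molar excess, for two hours on ice. Binding can occur without a proton gradient. Because results vary between laboratories, we will compare pocket density with and without this dose before modeling ligand. The earlier peak establishes neither occupancy nor dimerization, so we will test it for captured host complexes by searching mass spectrometry data against the Pichia proteome.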